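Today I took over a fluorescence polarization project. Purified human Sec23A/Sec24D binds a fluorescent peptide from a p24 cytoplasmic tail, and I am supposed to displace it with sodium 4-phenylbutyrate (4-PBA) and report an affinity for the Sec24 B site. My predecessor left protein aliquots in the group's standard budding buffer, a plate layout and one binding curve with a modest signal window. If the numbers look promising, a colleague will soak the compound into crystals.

Before ordering plates, I need to ask what else in the well has a carboxylate. Standard budding buffer has about 110–160 mM acetate, which can bind the arginine cluster that holds both the peptide and 4-PBA. Having no membranes doesn't remove that problem. For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate), so I could get a smooth curve and still report too weak an affinity. Changing the anion comes first.

1. I'll prepare a tenfold stock of 200 mM HEPES at pH 7.2, 1.1 M KCl and 20 mM MgCl2, and use it at 20 mM, 110 mM and 2 mM.
2. I'll desalt or dialyze the protein into that buffer, since simply diluting the aliquots would carry acetate along. The peptide and drug stocks must be acetate-free too.
3. I'll repeat the protein titration in chloride to get the peptide's Kd, then choose a protein concentration below saturation.
4. I'll titrate 4-PBA on both sides of 10 mM, checking the pH and adding NaCl so that every well has equal sodium. Sodium acetate would put a competitor in my salt control.
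5. I'll include peptide alone across the drug series to catch optical effects, and Sec24D L750W to show the signal with the site disabled.
6. I'll fit the displacement with a competition model, using the peptide Kd measured in chloride.

The evidence that acetate occupies this site is structural and doesn't give its affinity, so I can't correct the old curve by calculation. I can measure the interference by running chloride and acetate at equal ionic strength, each with and without drug. Weaker peptide binding and weaker displacement in acetate would fit competition.

I'll also ask my colleague to move the crystals into a chloride-based soaking solution, after checking that they tolerate it.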